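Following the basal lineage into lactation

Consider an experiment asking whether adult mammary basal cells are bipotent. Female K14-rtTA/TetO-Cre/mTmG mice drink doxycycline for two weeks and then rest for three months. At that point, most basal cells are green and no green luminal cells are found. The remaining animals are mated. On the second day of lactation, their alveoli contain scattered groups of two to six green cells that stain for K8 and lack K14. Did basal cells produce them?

Probably they did not. A heritable label demonstrates ancestry only if no new labeling occurs during the chase. With K14-rtTA/TetO-Cre, luminal cells can undergo recombination during pregnancy in the absence of doxycycline. Three months of washout offers no protection against this later event, and the lack of K14 is uninformative because momentary Cre expression marks a cell for life. Such leak can account for an entire signal of small, scattered clones.

The decisive control is a group of mice that carry every transgene, have never been induced, and are collected on the second day of their first lactation, just like the traced animals. Each driver requires its own control. The leak rests on limited, qualitative evidence and has no established mechanism, so its rate must be measured in each colony.

In both groups, the investigator counts luminal clones per amount of epithelium and records their sizes and the labeled fraction of luminal cells. With the mouse as the replicate, the quantity of interest is:

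Excess = induced mean − never-induced mean.

Only this excess can be attributed to induction. Position gives a further clue, as a clone with no labeled basal neighbor probably arose within the luminal lineage. Here most basal cells are green, so green neighbors are expected by chance.

Even a clear excess might descend from rare luminal cells marked during the pulse. It is tested with the reciprocal experiment, in which nearly all luminal cells are labeled and ducts and alveoli are scored separately through pregnancy. Basal input would dilute the label, whereas normal glands maintain it. A decline supports conversion only after expansion of unlabeled luminal cells is excluded.

Basal cells can make luminal cells after transplantation or luminal ablation. Without the never-induced control, however, the present clones should be reported as probable doxycycline-independent recombination that does not establish basal origin.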